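How can a permanent genetic change become rarer in a culture? In dividing cells that continuously make a DNA base editor, measured editing can fall after about three weeks. The edits are not erased. Possibly the editor is toxic, so that cells with little activity leave more descendants. In general, a trait can be faithfully inherited and still lose ground if its bearers reproduce slowly.

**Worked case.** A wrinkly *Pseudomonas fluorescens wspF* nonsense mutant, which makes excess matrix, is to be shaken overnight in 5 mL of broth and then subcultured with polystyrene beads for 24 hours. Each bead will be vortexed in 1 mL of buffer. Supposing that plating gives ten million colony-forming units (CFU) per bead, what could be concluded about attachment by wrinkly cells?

This trait, too, must persist through competition in which cheaper lineages have the advantage. Matrix production stands in for editor activity, and smooth derivatives for the inactive cells. Assigning all ten million CFU to the wrinkly type would exaggerate its numbers.

The analogy does not supply the timescale. Here one overnight and one day with beads can yield 20–40% smooth colonies, probably suppressor mutants, even though the assay selects for attachment. That provisional range would leave six to eight million wrinkly CFU, and harvesting earlier is not a proven cure.

To obtain the real figure, plate dispersed samples of both inoculum and bead harvest from at least three independent cultures, and tally each colony type. Compare the smooth fractions to locate the change, and report the wrinkly count as attachment within a mixed population.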